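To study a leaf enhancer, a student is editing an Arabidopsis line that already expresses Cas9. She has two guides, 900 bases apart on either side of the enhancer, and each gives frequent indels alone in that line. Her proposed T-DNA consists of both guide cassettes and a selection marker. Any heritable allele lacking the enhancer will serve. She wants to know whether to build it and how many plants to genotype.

A hasty verdict of "one good guide is enough" would remove a cut she needs. That advice belongs to homology-directed knock-ins, where adding cassettes to an efficient guide can reduce precise donor copying while junction PCR stays reassuringly positive. Her T-DNA has no donor. Her allele forms by end joining, so there is no donor copying to lose, and the ordinary two-guide design is right.

Consider how a deletion arises. Both sites must be broken on the same chromosome at overlapping times, with probability b. The outer ends must then join without the middle piece, with probability r. The change must also reach the next generation, with probability g. The useful rate is therefore d = b × r × g. With one guide, b is essentially zero, and she would mostly get small indels. The second cassette supplies a required event.

The procedure follows from this.

1. Build the two-cassette vector, transform the Cas9 line and select transformants.
2. Place primers a few hundred bases outside the two cuts. A deletion gives a product about 900 bases shorter than the wild-type control.
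3. Sequence the short products to confirm that the enhancer is gone. Small indels at the join are acceptable.
4. Test the offspring of positive plants, because a leaf band may come from cells that never contribute to seed. Prefer offspring that have lost the guide T-DNA, in which the deletion cannot have arisen afresh.
5. Estimate d as the fraction of initial transformants that transmit a deletion. The chance of none among N is (1 − d)^N, which falls to about 5% at N = 3/d. If d were 0.05, she would need about sixty.
6. Self the carriers and identify homozygotes.

Experience with multiple guides differs among labs, so she should check d in her first batch before scaling up. She can build the vector as drawn.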